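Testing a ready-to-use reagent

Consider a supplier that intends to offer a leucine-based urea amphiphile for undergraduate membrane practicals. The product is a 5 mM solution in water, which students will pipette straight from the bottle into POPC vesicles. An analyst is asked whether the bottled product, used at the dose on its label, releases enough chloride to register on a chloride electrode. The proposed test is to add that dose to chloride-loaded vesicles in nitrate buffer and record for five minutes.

The deciding detail is that students will dose straight from the bottle. The aqueous solution is itself the thing being judged.

Stock solvent becomes a concern when the question is whether a molecule can transport at all. Leucine and phenylalanine urea-carboxylate salts release chloride modestly from POPC vesicles when delivered in DMSO, yet reportedly give no significant electrode response when delivered in plain water. Findings vary among laboratories, so anyone classifying such molecules should start from DMSO, compare solvents locally and repeat aqueous negatives from DMSO.

Here, activity from DMSO could not rescue a product that fails as supplied, and the proposed test is correct. The analyst runs the labelled dose in triplicate alongside an equal volume of water, lyses each sample with detergent to establish total chloride, and subtracts the blank from the percentage released. The report identifies the sample as a 5 mM solution in water and confines its verdict to that product. The test should go ahead directly from the bottle.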